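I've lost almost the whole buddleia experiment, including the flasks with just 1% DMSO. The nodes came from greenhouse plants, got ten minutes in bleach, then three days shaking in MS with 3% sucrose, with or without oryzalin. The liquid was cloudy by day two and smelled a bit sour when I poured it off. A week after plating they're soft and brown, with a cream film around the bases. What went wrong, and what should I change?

This is almost certainly bacterial or yeast contamination, given the cloudy, sour liquid and cream film. The controls died too, so oryzalin isn't the main cause. The likely sources, in order, are these:

1. Microbes survived the bleach and multiplied in the sucrose. Buddleia's hairs trap air, so wash young shoots in detergent, dip in 70% ethanol for 30 seconds, then agitate for 15 minutes in fresh bleach at 1% available chlorine with Tween 20. Rinse three times in sterile water and trim the ends.
2. Bacteria were inside the stems, beyond the reach of bleach. Take soft new growth from plants watered only at the base, and use small shoot tips if it persists.
3. The medium, DMSO or flasks were contaminated. Shake a flask of medium with DMSO but no nodes for three days. If it clouds, replace the solutions and check your autoclaving and handling. If it stays clear, suspect the plants.

The most useful change is to establish the nodes on solid medium for three to four weeks, then treat nodes cut from clean shoots. Use about five per flask to limit losses, and discard any flask that clouds.

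If you must treat fresh material, soak for 24 hours without sucrose and add 1 to 2 mL/L Plant Preservative Mixture. Should clean cultures prove elusive, apply oryzalin to shoot tips on the greenhouse plants instead.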